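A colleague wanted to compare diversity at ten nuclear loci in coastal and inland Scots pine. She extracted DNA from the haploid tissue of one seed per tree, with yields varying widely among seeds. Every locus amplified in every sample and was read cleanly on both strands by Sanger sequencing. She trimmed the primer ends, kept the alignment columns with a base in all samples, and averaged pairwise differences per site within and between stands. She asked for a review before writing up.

Her analysis can stand. Insisting on complete columns becomes harmful with many short-read genomes mapped at unequal depth, where shallow samples favor the reference and variable positions often go uncalled. There, one selects genomes by depth and allows gaps. Here, every sample gave clean Sanger reads at every locus, so neither read mapping nor failed calls screened out divergent alleles. DNA yield does not change a cleanly read base. She should retain all the trees and report π and Dxy for these ten loci as calculated.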